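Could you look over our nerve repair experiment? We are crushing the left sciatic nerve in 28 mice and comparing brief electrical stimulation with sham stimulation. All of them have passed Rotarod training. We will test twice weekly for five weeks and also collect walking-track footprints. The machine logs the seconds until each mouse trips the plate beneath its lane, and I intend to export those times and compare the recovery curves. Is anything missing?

A sciatic crush leaves both forelimbs working, so even a badly affected mouse should grab the rod and struggle to stay up. One that simply lets go or hops off may be declining the task, yet your plate will log it as a severe deficit. Passing training does not rule this out.

Such readings are costly. If a quarter of the mice opt out regardless of ability and score zero, the gap between groups shrinks by a quarter and the scatter can grow sharply. Filtering out short times afterwards would also remove real failures. You need an observation made at the rod.

1. Write down now that an attempt requires a forepaw grasp and visible effort to remain on.
2. Film each placement, and have someone unaware of treatment mark attempt or no attempt before reading the timer.
3. For attempts, enter the time to fall. Enter 0 s and "unable" when the mouse tries but cannot support itself.
4. Otherwise, rest the mouse and retry up to twice. Look for illness and for pain, which nerve injury can cause, and confirm that it grips a cage lid. If it still does not try, enter "refused" and no time.
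5. Keep columns for grasp, hindlimb stepping, outcome, retries, latency, weight and footprint score.
6. Build the curves from session means of attempted trials, with inability zeros included. A session containing only refusals is missing.
7. Show refusals for each group at each visit. Pain or weakness could drive them, so also fit the curves with refusals set to zero and report whether your answer changes.
8. Ask a second blinded person to code the films, and revisit zeros from mice that walk well.

This criterion rests on reasoning rather than validation, and I do not know how often your mice will refuse. Measure that in a pilot, allow for it in your numbers, and keep footprints primary unless participation is good.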